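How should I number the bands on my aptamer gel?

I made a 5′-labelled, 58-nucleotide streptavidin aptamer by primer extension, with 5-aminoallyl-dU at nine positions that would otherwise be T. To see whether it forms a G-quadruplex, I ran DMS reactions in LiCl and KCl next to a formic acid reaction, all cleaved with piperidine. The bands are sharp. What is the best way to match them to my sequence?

Read the formic acid lane as A+G+X and the DMS lanes as G+X, where X is aminoallyl-dU. Unlike thymine, X cleaves in both reactions, so leaving it out pushes your assignments further toward the 3′ end with each one you pass.

Add all nine positions to your expected pattern, find a recognisable cluster, and count outward. Use the sequence to decide whether each shared band is G or X, and score protection only at G. This behaviour is thinly documented, so check doubtful bands against a thymine version, which should lack X bands.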